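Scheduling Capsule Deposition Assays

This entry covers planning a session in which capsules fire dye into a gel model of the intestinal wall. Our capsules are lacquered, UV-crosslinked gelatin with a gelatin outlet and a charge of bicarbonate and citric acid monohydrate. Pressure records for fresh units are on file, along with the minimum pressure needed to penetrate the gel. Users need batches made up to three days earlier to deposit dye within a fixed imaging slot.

Burst pressure reflects the outlet's strength at the moment of failure, and wet gelatin appears to lose strength steadily. Simply drying the acid slows gas production and can cost more than half the pressure available for penetration.

1. Assemble and heat-seal in foil at 15–19% relative humidity, because humid air spoils even dried powder.
2. Store at room temperature without desiccant, to avoid embrittlement.
3. Use undried acid if the slot tolerates later firing, since its water helps pressure rise promptly.
4. Otherwise, vacuum-dry the acid beforehand at 55 °C for three nights to steady the timing, and substitute water-permeable polyurethane for the lacquer beside the powder to admit water.
5. Give dried-acid capsules, including their outlets, three dips in 7% ethanolic enteric polymer that dissolves above pH 5.5. This protection is what restores pressure.
6. Hold those capsules in simulated gastric fluid for 30 minutes before intestinal fluid, so gas accumulates. An hour risks shell rupture.
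7. Before booking, test five fresh and five stored units against the penetration threshold. This guidance has limited bench support, and consistent capsules may still be too weak.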